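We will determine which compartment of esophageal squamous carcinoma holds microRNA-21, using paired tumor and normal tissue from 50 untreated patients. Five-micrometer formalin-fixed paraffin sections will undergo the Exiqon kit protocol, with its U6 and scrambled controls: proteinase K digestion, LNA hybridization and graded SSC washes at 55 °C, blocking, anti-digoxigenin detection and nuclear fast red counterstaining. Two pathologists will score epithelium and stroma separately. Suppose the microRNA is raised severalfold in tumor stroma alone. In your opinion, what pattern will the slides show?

The blue precipitate in this protocol marks alkaline phosphatase activity, which stands in for microRNA-21 only if the enzyme arrived on antibody bound to correctly hybridized probe. So I would first ask whether tumor stroma could turn blue with no increase in the microRNA. Endogenous phosphatase, or reagents sticking to collagen and inflammatory cells, could do that. However, fixation and paraffin processing destroy most endogenous activity, the standard substrate includes levamisole, and the resistant intestinal isoenzyme is not a feature of squamous esophagus. Background strong enough to mimic a severalfold rise would also appear on the scrambled slide. Without a real increase, you would expect similarly weak staining per cell in tumor and normal stroma.

Could the signal be hidden instead? Too little proteinase K leaves RNA inaccessible, while too much lets small RNAs escape. To misassign the compartment, this would have to affect epithelium and stroma very differently across many patients. U6 is an imperfect proxy for microRNA retention, but good nuclear staining in both compartments makes such a large bias unlikely. Fixation differences will mostly make whole sections stronger or weaker, preserving the contrast between neighboring cells.

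I would therefore expect the slides to show the true distribution. There should be blue to purple, mainly cytoplasmic staining in tumor stroma, most likely in spindle-shaped fibroblasts around the carcinoma nests. The nests themselves should show pink-red nuclei with little or only baseline blue, as should normal epithelium and normal stroma. U6 should stain nuclei throughout, and the scrambled probe should be essentially blank. Your pathologists should score stroma higher in the tumor in most pairs, with no consistent epithelial difference, although chromogen intensity will not give you the exact fold change.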